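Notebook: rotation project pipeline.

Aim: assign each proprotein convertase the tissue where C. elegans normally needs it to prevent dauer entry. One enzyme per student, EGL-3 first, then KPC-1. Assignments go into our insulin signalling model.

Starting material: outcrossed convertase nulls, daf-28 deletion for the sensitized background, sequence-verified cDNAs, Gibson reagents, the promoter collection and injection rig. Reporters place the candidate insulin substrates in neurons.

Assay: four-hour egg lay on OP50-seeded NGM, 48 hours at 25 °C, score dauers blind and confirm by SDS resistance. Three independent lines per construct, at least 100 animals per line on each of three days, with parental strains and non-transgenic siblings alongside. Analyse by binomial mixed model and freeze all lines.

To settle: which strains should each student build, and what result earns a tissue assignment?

The listed reagents suggest expressing each cDNA from tissue promoters in the convertase null carrying the daf-28 deletion, then looking for dauer suppression. The difficulty is what that rescue would mean. Injected arrays carry roughly tens to hundreds of copies, and each enzyme molecule cleaves many precursors, so even leaky expression could restore enough processing. Because insulins are secreted and dauer entry is a threshold decision, a tissue that normally contributes little could rescue the whole animal. Results differ between labs, however, and such rescue fails for some phenotypes.

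Three independent lines would share this bias, and non-transgenic siblings would show only that the array is responsible. Neuronal substrate reporters make neurons plausible, but do not establish where cleavage occurs. EGL-3 probably acts within secretory vesicles, whereas the furin-like KPC-1 might act on other substrates or at the cell surface. Rescue therefore shows where an enzyme can suffice, while the model needs to know where its loss matters.

Removal has its own limits. Feeding RNAi works poorly in neurons and can spread between other tissues, and a degron inside the secretory pathway is hidden from cytosolic degradation machinery. Gene excision avoids both problems, provided it happens early. The dauer decision begins roughly a day after laying, so embryonic excision gives existing enzyme the best chance to decay. The parental strains will show whether the double mutant differs enough from daf-28 alone to score.

Rescue alone carries a substantial risk of misassignment, so two changes are warranted, with fairly high confidence. First, each student should flank the endogenous gene with loxP sites in the daf-28 background and add early, single-copy Cre drivers for neurons, intestine, hypodermis and muscle. Second, each should verify that excision is efficient and confined to the intended tissue. A tissue earns the assignment when deletion there raises SDS-resistant dauers above both Cre-only and loxP-only controls, towards the null level. If no single deletion does so, the enzyme stays unassigned, since redundancy or persisting protein could explain the result.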